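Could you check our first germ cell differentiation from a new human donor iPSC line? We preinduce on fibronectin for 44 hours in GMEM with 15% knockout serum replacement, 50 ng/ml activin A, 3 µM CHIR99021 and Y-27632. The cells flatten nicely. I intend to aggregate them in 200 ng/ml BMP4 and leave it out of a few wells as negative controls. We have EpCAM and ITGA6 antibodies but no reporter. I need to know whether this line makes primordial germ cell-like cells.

Your design is sound. The thing to check is whether the cells meet BMP4 before aggregation. When preinduction combines BMP4 with a WNT agonist, some lines do best with no further BMP4, and wells lacking it cannot serve as negatives. Your preinduction has the WNT agonist, but pairs it with activin A. The aggregate medium provides the first added BMP, so keep the usual dose and control.

1. Dissociate the preinduced cells and seed about 3,000 per well in a low-attachment V-bottom plate.

2. Use your GMEM base with 200 ng/ml BMP4, 100 ng/ml SCF, 50 ng/ml EGF, 1,000 U/ml human LIF and 10 µM Y-27632.

3. From the same suspension, seed control wells with everything except BMP4. These should make few or no germ cell-like cells. If you can, run a line known to differentiate well alongside, so that you can tell a bad reagent from a poor line.

4. On day 4, pool a recorded number of aggregates per condition, dissociate them and count live cells. Stain for EpCAM and ITGA6, and include a viability dye.

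5. Set compensation with single stains, and select live single cells. Gate the population high for both markers, using the BMP4-free sample to show the background. Pluripotent cells also carry these proteins, so positivity alone is not enough.

6. Record the percentage in that gate. Multiply the positive fraction by live cells per aggregate to obtain yield.

7. Sort the population and check for SOX17, TFAP2C, POU5F1 and NANOS3, with SOX2 lower than in the starting iPSCs.

Repeat from separate passages before judging the line. If induction is weak, check the activity of your BMP4 stock and the length of preinduction, since the best timing varies between human lines.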